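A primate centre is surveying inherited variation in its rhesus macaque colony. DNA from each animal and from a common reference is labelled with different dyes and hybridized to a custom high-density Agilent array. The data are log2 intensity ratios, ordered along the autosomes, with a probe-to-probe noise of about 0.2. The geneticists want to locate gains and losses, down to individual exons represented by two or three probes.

A probe measuring c copies against two ideally reads log2(c/2), giving −1 for one copy and +0.58 for three. Averaging n probes with independent noise σ gives a standard error of σ/√n, so ADM-2 scores approximately |mean| × √n/σ.

A real two-probe loss therefore scores about 7 here. Bias shared by neighbouring probes does not average away, so a forty-probe drift of 0.32 scores about 10. Threshold 8 would reject the variant and keep the drift. What separates them is the height of individual probes.

It follows that we should call loosely, at threshold 6, with centralization and GC correction and no Fuzzy Zero, keeping n ≥ 2 and |mean| > 0.3. We then require at least n/3 probes (two when n = 3) to reach +0.5 or −0.8.

Short real gains can score below even 6, so two readers should inspect all profiles, uncalled targets included, before independent confirmation.

The argument assumes that every cell carries the change, which excludes mosaics and tumours. The cutoffs are only lightly tested, so check them on small known macaque variants and lower their magnitude if ratios are compressed.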